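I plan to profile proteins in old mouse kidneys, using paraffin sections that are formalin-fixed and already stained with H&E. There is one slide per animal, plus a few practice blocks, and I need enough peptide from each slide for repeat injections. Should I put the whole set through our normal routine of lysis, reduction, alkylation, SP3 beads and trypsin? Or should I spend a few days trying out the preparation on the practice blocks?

The stain matters here. In H&E-stained FFPE human brain, reducing and alkylating before SP3 loses up to 80% of the peptide, while washing proteins on the beads first restores it. For kidney, that is a risk I should check. I'll split lysates from matched stained and unstained practice sections, reducing and alkylating one half before clean-up and the other afterwards. I'll compare peptide yield from equal tissue amounts, since identification counts at equal load hide the loss. If stained yield drops only with our normal routine, every slide gets clean-up first.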